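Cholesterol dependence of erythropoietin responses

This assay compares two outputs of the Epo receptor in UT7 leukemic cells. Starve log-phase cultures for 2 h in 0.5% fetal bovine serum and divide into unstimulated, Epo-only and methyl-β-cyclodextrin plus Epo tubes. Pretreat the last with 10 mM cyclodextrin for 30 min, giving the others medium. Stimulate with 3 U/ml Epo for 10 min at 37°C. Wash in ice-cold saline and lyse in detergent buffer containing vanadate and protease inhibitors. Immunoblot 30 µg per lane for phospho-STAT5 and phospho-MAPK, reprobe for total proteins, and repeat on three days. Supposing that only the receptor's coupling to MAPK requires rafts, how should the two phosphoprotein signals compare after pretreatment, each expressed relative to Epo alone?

Your cyclodextrin is in large excess: 10 mM faces roughly 10 µM cholesterol from a million cells per ml and the dilute serum. It won't run out, and 30 minutes should extract enough to disrupt rafts. Epo, at roughly 0.7 nM, should occupy much of the receptor, and ten minutes suits both outputs.

Could extraction disable signaling generally? Cells would have to leak ATP or lose kinase function on a large scale within 40 minutes. This is a strong but conventional brief treatment, and such wholesale damage is unlikely. It would also suppress phospho-STAT5, so a preserved STAT5 response shows that the receptor, JAK2 and ATP supply still work.

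Cholesterol removal can also raise basal MAPK phosphorylation in some cells. To conceal the loss, it would have to rival a near-maximal Epo response, which I wouldn't expect in these starved, cytokine-dependent cells. A cyclodextrin-only tube would resolve any unexpectedly high signal.

On your supposition, phospho-STAT5 should stay near 100% of Epo alone, while phospho-MAPK should fall substantially toward the unstimulated level, each normalized to its total protein. If unstimulated MAPK is 20% of the Epo value, for example, expect a floor near 20% rather than zero.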